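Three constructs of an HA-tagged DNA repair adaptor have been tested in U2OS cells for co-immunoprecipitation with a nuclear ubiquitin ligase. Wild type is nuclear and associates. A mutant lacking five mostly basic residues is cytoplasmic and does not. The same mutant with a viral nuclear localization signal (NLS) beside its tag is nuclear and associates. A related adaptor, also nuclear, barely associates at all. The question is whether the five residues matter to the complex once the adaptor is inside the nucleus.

Mutate only the third residue of the native NLS core, add no other signal, and test whether the adaptor loses the ligase while remaining nuclear. This follows from how a band arises.

A band here requires access to the nucleus and competence to associate. If the motif provides access alone, deletion removes the band and a viral NLS restores it. If the motif provides both, deletion again removes the band, and a viral NLS, being similarly basic, might restore both. The two accounts can thus produce identical lanes. Distance along a flexible chain does not exclude substitution, and an all-alanine motif would lose access and need the same rescue. The existing data leave the binding role unresolved.

An informative construct must keep access through the very motif being altered, which dictates the steps.

1. Align the motif to the four-residue classical monopartite core. Importin relies on basic positions one, two and four, so position three can usually vary. Bipartite or nonclassical signals need their own tolerant positions mapped first.
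2. Make two substitutions there, alanine and something milder. The poorly binding paralog's third residue is a good choice, since it should be compatible with import.
3. Image both mutants to establish access, then run co-IPs with wild type and the deletion. With access preserved, a lost band implicates the motif in competence to associate. A retained band clears only those substitutions, because the unchanged basic residues might supply both requirements.
4. Test the converse by rewriting the paralog's NLS as the adaptor's motif and checking that localization holds. Try each candidate site, as neighboring folds may hide it. A gain strengthens the inference, but its absence hardly weakens it.

Substitution by the viral signal is an untested explanation, and the frequency of misleading rescues is unknown. Nothing in this argument proves direct contact, excludes help from flanking residues, or establishes a role at native expression.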